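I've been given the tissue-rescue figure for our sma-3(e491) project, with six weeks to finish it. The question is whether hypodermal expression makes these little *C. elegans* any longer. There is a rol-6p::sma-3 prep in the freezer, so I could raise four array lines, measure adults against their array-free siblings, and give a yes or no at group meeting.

I couldn't trust a no from that design. This construct can fail by itself yet improve the rescue given by pharyngeal sma-3. I'll lead with elt-3p::gfp::sma-3, whose partial rescue is known in wk30 and needs confirming in my allele. Outcomes depend on the lab, so I'll run rol-6 and native-promoter lines beside it and keep rol-6 if several healthy lines rescue. If they don't, I'll compare myo-2p::sma-3 plus marg-1p::sma-3 with and without the rol-6 plasmid before saying anything against the hypodermis.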